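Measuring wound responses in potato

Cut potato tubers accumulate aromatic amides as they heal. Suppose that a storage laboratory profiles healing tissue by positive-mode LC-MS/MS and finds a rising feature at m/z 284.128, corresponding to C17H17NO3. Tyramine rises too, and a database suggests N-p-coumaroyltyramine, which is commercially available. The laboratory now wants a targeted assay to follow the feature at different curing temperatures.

Tuning on the purchased compound assumes that the oxygens are where the database puts them. Yet shifting one across the amide bond preserves the precursor mass while changing the fragment being monitored. Beer from Fusarium culmorum-infected barley malt illustrates the danger. Its m/z 323.140 feature accompanies serotonin and fragments broadly like coumaroylserotonin, but gives cinnamoyl at 131.050 in place of coumaroyl at 147.044. The extra oxygen belongs to the amine, and the standard's transition can miss it. That assignment has a narrow basis and does not predict what potato contains.

The analyst therefore starts with the tuber spectrum and calculates neutral amine mass as precursor minus acyl ion. Here, 147.044 would leave 137.084, consistent with tyramine. An ion at 131.049 would leave 153.079, indicating an amine with one more oxygen.

The observed transition is then optimized on extract and checked for coelution with the original feature and elevation over unwounded tissue. Authentic coumaroyltyramine is spiked in last. A separate peak with a different acyl ion excludes it, leaving a putative identity and relative responses until a matching standard is available.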